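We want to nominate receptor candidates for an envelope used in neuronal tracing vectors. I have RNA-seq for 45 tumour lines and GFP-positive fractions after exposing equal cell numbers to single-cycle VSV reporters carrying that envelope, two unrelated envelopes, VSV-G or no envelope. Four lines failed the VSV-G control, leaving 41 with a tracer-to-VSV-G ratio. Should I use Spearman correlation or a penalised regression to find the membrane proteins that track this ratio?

Rebuild your entry score without the VSV-G denominator, and reconsider the four excluded lines, before fitting either model. Your ratio rises when VSV-G enters poorly, so your top genes could reflect resistance to VSV-G. The excluded lines might also include some of the tracer's best targets.

Readmit any line where any envelope reproducibly beats its dose-matched envelope-free background, because that shows the core works there. Set aside lines negative for everything as unresolved, after a later reading.

From unsaturated tracer wells, calculate m = −ln(1 − p), where p is the positive fraction, then T = (m − m_background)/v, where v is stock volume. Use log10(T_line/T_reference) as your response, with the same stock on a fixed susceptible line. This scale is a suggested convention. Keep tracer negatives in qualifying lines as upper bounds.

Start with Spearman correlation, tying values below a common detection limit. Analyse the other envelopes separately too, since genes tracking all of them may affect the core. Test your leading candidates by knockdown.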